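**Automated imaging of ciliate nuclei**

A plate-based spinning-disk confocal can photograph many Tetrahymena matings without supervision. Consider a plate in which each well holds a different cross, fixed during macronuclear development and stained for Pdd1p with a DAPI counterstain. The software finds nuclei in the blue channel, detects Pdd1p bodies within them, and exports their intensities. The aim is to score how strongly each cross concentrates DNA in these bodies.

Base the score on an anti-DNA antibody, and support it with fluorescence in situ hybridization (FISH). Pdd1p bodies stain weakly with DAPI, yet they stain strongly with the antibody and accumulate germline-limited sequences. They are probably DNA-rich, although a DAPI score would list them as depleted. The mechanism is unexplained and no correction factor exists. Any replacement dye, including propidium iodide, must first be validated against the antibody.

The following procedure rests on qualitative imaging and is not a validated assay, so include its controls.

1. Fix about 12–14 hours after mixing, and select cells with distinct foci. Check each cross with a brief time course, as bodies mostly vanish by 15–18 hours.
2. Apply an antibody that binds double-stranded DNA regardless of sequence, together with anti-Pdd1p raised in another species. Retain DAPI for comparison.
3. Vary antibody dilution and permeabilization across pilot wells until body-to-nucleoplasm contrast stabilizes. Bright rims alone may indicate incomplete penetration.
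4. Have the software fill holes in its nuclear masks, or the DAPI threshold may exclude the bodies. Segment bodies in single planes using only Pdd1p.
5. With identical regions for both DNA labels, compute R = (body mean − background) / (nucleoplasm mean − background). Export both values. R should lie above 1 for the antibody and below 1 for DAPI.
6. Reserve wells for DNase, which should abolish antibody staining, and RNase, which should not. Leave the anti-DNA antibody out of another well to expose bleed-through or cross-reaction from the Pdd1p stain.
7. On parallel samples, perform FISH for a repeated eliminated element, then immunostain Pdd1p. Overlap establishes that the element is present, but says nothing about total DNA or whether excision has happened.

Present R as relative staining, since accessibility and DNA conformation also influence antibody binding.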